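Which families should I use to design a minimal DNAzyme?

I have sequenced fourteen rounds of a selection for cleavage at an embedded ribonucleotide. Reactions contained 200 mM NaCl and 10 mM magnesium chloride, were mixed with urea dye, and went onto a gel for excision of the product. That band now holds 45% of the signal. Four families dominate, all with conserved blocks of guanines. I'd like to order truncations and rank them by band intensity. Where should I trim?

Confirm that the parents cleave before trimming, or you may map the smallest sequence that folds. With reaction salt in the dye, intact guanine-rich DNA can become compact despite the urea and comigrate with product. Your enrichment fits that as well as it fits catalysis, and the guanine blocks alone cannot decide.

Retest each family this way. Stop with 20 mM EDTA, precipitate with ethanol, and rinse the pellet in 70% ethanol. Resuspend in 7 M urea plus EDTA without added salt, heat for five minutes at 90 °C, and load straight from the block. Salty samples can refold within minutes of cooling.

Look for both cleavage fragments, ideally using a different dye on each side of the site. Also elute the fast band from your old procedure, heat it salt-free, and rerun it immediately with markers. If it moves back to full length, it was intact.

Truncate only families that yield two fragments, deleting variable regions first and keeping this workup. If folders dominate, reselect from an early round.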